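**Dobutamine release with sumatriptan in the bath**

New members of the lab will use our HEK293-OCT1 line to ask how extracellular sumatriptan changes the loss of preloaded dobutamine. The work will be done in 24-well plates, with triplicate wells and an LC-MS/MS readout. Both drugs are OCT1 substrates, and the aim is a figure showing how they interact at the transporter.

The natural first attempt is a single counterflow reading, scored for extra release. That looks in the wrong direction. Expect about twice as much dobutamine to remain with sumatriptan, probably because export through OCT1 is inhibited.

1. Load with 1 µM dobutamine for 60 minutes, then wash twice with 37 °C buffer to remove outside drug.
2. Add buffer with or without 10 µM sumatriptan. This dose slows loss despite being well below the uptake Km.
3. Harvest at zero and within the first minute, to confirm equal loading and capture early loss.
4. Harvest at 2, 5 and 10 minutes and calculate treated-to-buffer ratios, because the twofold effect holds across this window.
5. Load empty-vector and OCT1 cells similarly, and assay cells and buffer at 0 and 2 minutes, with and without sumatriptan. Slowing in OCT1 cells alone shows that the transporter is needed, if only to admit sumatriptan. Slowing in both implicates another route.
6. Plot the result as slowed efflux. Judge sumatriptan's substrate status by its direct uptake, since counterflow scoring would wrongly reject it.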